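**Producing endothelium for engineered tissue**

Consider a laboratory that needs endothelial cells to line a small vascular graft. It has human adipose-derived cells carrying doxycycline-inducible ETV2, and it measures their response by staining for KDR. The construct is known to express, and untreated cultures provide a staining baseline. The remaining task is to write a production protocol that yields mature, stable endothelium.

The duration of induction must be tested directly, because more exposure to a normally transient factor does not reliably give more conversion. In zebrafish fast muscle, one Etv2 heat shock activates the target reporter kdrl:GFP, whereas four at 12-hour intervals leave virtually no ectopic signal. Yet copying the single pulse could also fail, since cultured human cells can convert while ETV2 remains on for days. The difference is unexplained, and direct comparisons of brief and sustained induction in human cells are lacking.

Start parallel cultures together, using the same medium with a TGF-β inhibitor. Include uninduced cells and groups given one, two or four pulses. Most importantly, induce two further groups continuously for about ten days, then withdraw doxycycline from one. Treat cells lacking the construct with doxycycline as a control.

On a common final day, measure viability, KDR and later markers such as CD31 and von Willebrand factor. Select the schedule by its yield of living, mature cells, since KDR alone shows only an early response. In adipose-derived cells, expect withdrawal to improve maturation.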